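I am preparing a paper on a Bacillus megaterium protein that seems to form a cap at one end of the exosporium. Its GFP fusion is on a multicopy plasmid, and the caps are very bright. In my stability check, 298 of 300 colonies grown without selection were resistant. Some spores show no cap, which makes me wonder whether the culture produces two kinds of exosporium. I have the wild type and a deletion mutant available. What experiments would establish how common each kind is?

The decisive experiment is to repeat this with a chromosomal fusion. Plasmid-borne fusions can leave many spores dark while marker retention exceeds 99%. Your stability check shows that the marker is present, but a cap also requires expression in the mother cell, maturation, assembly and lasting attachment. Your second spore type could therefore come from the construct.

1. Integrate one copy at a neutral site, such as the amylase gene. Preserve the native promoter and ribosome binding site, because changing them can change localization. Expect weaker signal, with something over nine in ten spores labeled.

2. Sporulate the integrated, plasmid and untagged strains side by side, making several independent preparations.

3. Select a few hundred spores from each in brightfield before viewing fluorescence. Set the threshold with the untagged spores. Calculate p = fluorescent spores / n and the standard error sqrt(p(1 − p)/n), where n is the number selected.

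4. Measure resistance in those same plasmid batches. Any dark fraction beyond the drug-sensitive fraction is not explained by marker loss. If integration largely removes the dark class, do not interpret it as natural variation.

5. Record cap shapes among labeled spores separately, since multiple copies sometimes broaden a pattern.

6. Image sporulating cells to see whether dark spores follow absent expression, failed assembly or later shedding. If signal stays cytoplasmic, try tagging the other end. Include unfused GFP to test for nonspecific adsorption.

7. Put the fusion into your deletion mutant, with the untagged gene as a control. Correct localization beside the native protein does not prove that the fusion can replace it.

Uneven copy number or partitioning might cause plasmid-associated darkness, but this is unproven, and its extent is not well measured. Base your frequencies on the integrated strain's counts. A sizable dark class that persists there would deserve further investigation.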